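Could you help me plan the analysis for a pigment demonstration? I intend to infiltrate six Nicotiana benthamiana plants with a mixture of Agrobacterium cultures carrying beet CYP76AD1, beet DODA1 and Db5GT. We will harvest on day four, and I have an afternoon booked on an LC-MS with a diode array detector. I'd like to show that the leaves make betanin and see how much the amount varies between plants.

A routine analysis will do. The identity of this pigment becomes a problem when the two beet genes go into N. benthamiana leaves without a glucosyltransferase. Those leaves make a little gomphrenin I, an isomer with betanin's mass and absorbance maximum. Your mixture includes Db5GT, which glucosylates betanidin at position 5, so betanin will be the main betacyanin and usually the only one.

Here is how I would proceed.

1. Collect and weigh infiltrated tissue from a comparable leaf on each plant. Take some uninfiltrated tissue as a blank.
2. Extract every sample with the same volume of solvent per gram, keeping the tubes cold and shaded, and spin out the debris.
3. Run your usual reversed-phase method. Find the dominant peak with an absorbance maximum at 538 nm and [M+H]+ at m/z 551.1, and check that the blank lacks it.
4. Integrate that peak at 538 nm, using equal injection volumes within the detector's linear range.

Label the peak betanin, and report the mean and spread of its area across the six plants.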